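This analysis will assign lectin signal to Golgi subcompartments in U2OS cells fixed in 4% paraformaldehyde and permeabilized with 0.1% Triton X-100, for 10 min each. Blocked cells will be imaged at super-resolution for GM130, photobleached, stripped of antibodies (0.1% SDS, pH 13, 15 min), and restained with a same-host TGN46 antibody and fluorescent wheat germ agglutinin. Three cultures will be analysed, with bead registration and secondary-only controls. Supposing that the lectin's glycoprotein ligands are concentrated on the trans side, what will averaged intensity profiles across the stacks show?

The step I'd check first is the strip, because the lectin sees its ligands only afterwards. At pH 13 you have roughly 0.1 M hydroxide, which can release O-linked glycans by β-elimination. However, substantial release usually takes many hours at around 45°C. Fifteen minutes, presumably at room temperature, should remove roughly a few percent at most. N-glycans and sialic acid linkages are more resistant still. Erasing the trans enrichment would require losing most of those ligands, so this is far too slow to matter.

Antibody denaturation, by comparison, should take seconds to minutes, and the stripping solution is in vast excess. That matters because surviving GM130 primary could capture your second-round secondary. A few percent carryover would add a small cis shoulder, whereas moving the peak would need a signal rivalling TGN46. Running your secondary-only control on stained, stripped cells measures this directly.

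The strip could also distort lightly fixed Golgi, which beads would not report. Crosslinked protein should largely stay put, though, and likely shifts of a few tens of nanometres are small beside a cis-to-TGN separation of roughly 200–400 nm.

You should therefore see a GM130 peak on the cis side and a TGN46 peak a few hundred nanometres away, with wheat germ agglutinin peaking near TGN46 or slightly inside it, over the trans cisternae. The lectin profile will probably be broader, tailing into the medial stack and low at GM130. Average side-on stacks, since face-on views superimpose the compartments.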